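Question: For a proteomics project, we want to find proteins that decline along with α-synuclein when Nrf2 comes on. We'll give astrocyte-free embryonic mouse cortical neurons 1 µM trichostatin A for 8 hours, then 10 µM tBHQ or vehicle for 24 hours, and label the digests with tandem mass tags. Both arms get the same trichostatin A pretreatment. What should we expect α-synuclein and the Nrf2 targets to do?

Best answer: People will object that trichostatin A alters many genes, but you have it in both arms. I'd look instead at the one thing that differs, because it delivers two treatments at once: a signal and a chemical burden. Any such reagent can give perfect pathway markers while its burden erases the outcome further downstream.

In your neurons, tBHQ supplies both. At 10 µM it induces the stress gene Jun independently of Nrf2 and starts to kill cells. Nrf2 targets may well rise, but expect α-synuclein to stay roughly level, possibly because oxidative stress promotes its aggregation. You would have no decline to correlate anything with, and could credit Nrf2 with changes caused by injury.

Before paying for instrument time, rank activators by how much Jun they induce for the same Nrf2 activation. Expose separate astrocyte and neuronal cultures for 8 hours to 1–50 µM tBHQ or 5–250 nM CDDO-TFEA. Pair the doses by astrocyte Srxn1 induction, then compare neuronal Jun, and survival at 24–48 hours. Nanomolar CDDO-TFEA comes out ahead, and does bring excess α-synuclein down in de-repressed neurons, though it spares the normal endogenous pool, so your cultures will need to overexpress the protein. Confirm that your dose leaves Jun and survival at baseline, and prepare the samples with that.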